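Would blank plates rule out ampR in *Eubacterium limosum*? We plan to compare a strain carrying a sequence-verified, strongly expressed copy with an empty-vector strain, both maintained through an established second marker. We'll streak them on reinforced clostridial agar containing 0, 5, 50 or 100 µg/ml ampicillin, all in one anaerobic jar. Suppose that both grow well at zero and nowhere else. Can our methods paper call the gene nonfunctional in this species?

**Best answer:** With an anaerobe people will blame oxygen, but healthy growth on drug-free plates in the same jar would dispose of that.

The trouble is that your claim is wider than your test. You would vary the dose while holding the compound and growth format fixed, then report on the gene in general. A gene that gives no advantage under one such pairing may still protect against a related drug, or in liquid, and your design never gives it the chance.

This really happens with ampR in your organism, for reasons unknown. Ampicillin plates show no resistance, whereas ampicillin broth shows protection up to around 5 µg/ml. On carbenicillin agar, the wild type stops at about 15 µg/ml and marked cells grow up to about 25. Your paper would steer readers away from a working marker. Notice too that 50 or 100 µg/ml carbenicillin would stop both strains.

Test the related drug and broth before rejecting the gene. Those figures are approximate and come from one strain, so run both antibiotics in both formats at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. If your strains stop at the same step, subdivide the interval below it. Heavy inocula can flatter a marker, so check any window using fresh transformants and a no-DNA control, and verify the plasmid in the colonies. Publish a separate verdict for each drug and medium. Your present design could support only "not usable on ampicillin agar at the doses tried; carbenicillin and broth untested".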